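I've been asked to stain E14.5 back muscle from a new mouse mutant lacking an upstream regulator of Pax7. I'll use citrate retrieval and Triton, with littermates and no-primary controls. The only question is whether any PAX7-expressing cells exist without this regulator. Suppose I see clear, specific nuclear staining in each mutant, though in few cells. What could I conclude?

I'd be recognising cells by a signal that the genotype may weaken, and cells that stop signalling drop out of a measurement. Ruptured macrophages likewise stop contributing to a well's fluorescence, so their response is understated. In Six1/2/4/5 knockouts, probably because each cell has less PAX7, this stain gives a false zero. Detection there takes 10 minutes in −20°C acetone and 10 minutes of air-drying before blocking.

But missed cells threaten claims about absence or number, and mine would be about presence. Any dim cells I overlooked could only strengthen it. I'll run the usual stain and, given that result, conclude that some PAX7-expressing cells exist without the regulator.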